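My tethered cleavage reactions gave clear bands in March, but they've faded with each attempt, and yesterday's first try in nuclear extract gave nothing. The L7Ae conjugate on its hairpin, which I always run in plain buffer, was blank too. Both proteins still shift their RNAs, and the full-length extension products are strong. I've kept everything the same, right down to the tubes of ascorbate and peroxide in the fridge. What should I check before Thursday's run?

Replace the ascorbate and peroxide first. Ascorbate solutions oxidise within hours to days, and dilute peroxide also decays, which fits the gradual fading. The blank L7Ae control points to failed cleavage chemistry, while your shifts and extensions show that binding and readout still work.

Before Thursday, dissolve sodium ascorbate from powder and dilute peroxide from a new 30% bottle, both just before use. Run L7Ae in plain buffer with old and fresh reagents, plus a lane with neither. Use your March conditions, or about 5 mM ascorbate and 0.05% peroxide for 10 minutes on ice. If the bands return, make both solutions fresh every time.

If it stays blank, suspect the conjugates, which can bind RNA without carrying active iron. Label a new aliquot with fresh Fe-BABE, removing thiols beforehand, and freeze it in single-use portions.

Yesterday's result tells you nothing about the extract yet, because the positive control failed too. Extract brings glycerol and DTT, which scavenge radicals, and sometimes catalase, which destroys peroxide, but cleavage can work well in dilute nuclear extract, so start at about 9% (v/v). On Thursday, run L7Ae with and without extract. If only the extract lane fails, exchange the extract into HEPES buffer without glycerol or DTT, then try less extract or more peroxide.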